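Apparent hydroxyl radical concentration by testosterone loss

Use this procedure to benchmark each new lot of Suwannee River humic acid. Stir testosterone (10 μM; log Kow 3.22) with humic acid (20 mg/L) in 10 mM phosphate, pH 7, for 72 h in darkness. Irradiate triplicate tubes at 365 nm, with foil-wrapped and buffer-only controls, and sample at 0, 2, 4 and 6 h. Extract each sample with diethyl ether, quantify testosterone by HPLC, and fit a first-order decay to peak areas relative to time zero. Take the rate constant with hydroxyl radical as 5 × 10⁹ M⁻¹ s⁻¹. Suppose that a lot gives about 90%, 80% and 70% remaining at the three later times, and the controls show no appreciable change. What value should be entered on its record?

Besides generating oxidants, the humic acid binds some testosterone, so it could hold probe back from the ether. However, with a rough partition coefficient of 10³ to 10⁴ L/kg, only about 2 to 17% would be bound, and that reversibly. Any constant shortfall cancels against time zero. To mimic your result, recovery would have to fall progressively by 30% only in the light, which is implausible for such dilute humic acid. The steady dark controls also argue against continuing sorption to humic acid or glass, while the buffer-only controls exclude appreciable loss caused by the light or phosphate alone.

Illuminated humic acid also produces triplet states and other oxidants that may consume testosterone. That limits the mechanistic interpretation, but does not invalidate a benchmark defined as apparent.

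The natural logarithms of the fractions remaining are 0, −0.105, −0.223 and −0.357, giving a fitted decay constant of about 0.059 h⁻¹, or 1.65 × 10⁻⁵ s⁻¹. Divide by 5 × 10⁹ M⁻¹ s⁻¹ and enter an apparent steady-state hydroxyl radical concentration of about 3.3 × 10⁻¹⁵ M, noting that it was measured by testosterone loss at 365 nm with 20 mg/L humic acid.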